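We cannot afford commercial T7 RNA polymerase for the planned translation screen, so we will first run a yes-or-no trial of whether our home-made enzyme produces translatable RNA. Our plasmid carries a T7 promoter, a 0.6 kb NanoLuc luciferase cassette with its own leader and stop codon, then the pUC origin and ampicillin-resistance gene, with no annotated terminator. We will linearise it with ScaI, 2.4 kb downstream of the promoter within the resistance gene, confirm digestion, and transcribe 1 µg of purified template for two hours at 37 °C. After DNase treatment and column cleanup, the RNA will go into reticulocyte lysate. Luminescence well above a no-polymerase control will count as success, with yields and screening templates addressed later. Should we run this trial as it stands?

The trial requires that an active polymerase can transcribe the whole reporter, that the lysate can translate the product, and that light cannot arise by another route.

The template meets the first requirement. ScaI cuts well beyond the 0.6 kb cassette and leaves a blunt end suitable for run-off transcription, so no terminator is needed. Less secure is the assumption that having no annotated terminator means a uniform 2.4 kb product. The polymerase must cross the pUC origin, where structured RNA could cause pausing or termination. However, any transcript ending there would already contain the leader, coding sequence and stop codon. Mixed lengths could complicate a yield calculation, but would not reverse a yes-or-no result.

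Translation deserves the next look, since no cap or poly(A) tail is mentioned and the RNA could carry about 1.8 kb of vector sequence. These features may lower output, but reticulocyte lysate translates uncapped, untailed RNA, and ribosomes will finish NanoLuc before reaching the vector sequence. The reporter is sensitive enough that even inefficient translation should stand well above background. Double-stranded by-products could also dampen translation, but are unlikely to erase that margin. RNase in the home-made enzyme could destroy the message, although that would be a true failure of the preparation to deliver translatable RNA.

As for a false positive, the template is purified, the product is treated with DNase and cleaned up, and the no-polymerase control accounts for residual plasmid, luciferase carried over with it, and substrate background. A large signal above that control would therefore point to RNA made by the enzyme. It would not establish yield or performance on the screening templates, but those questions are explicitly deferred.

None of these concerns undermines the limited decision being made. The trial should be run as it stands.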